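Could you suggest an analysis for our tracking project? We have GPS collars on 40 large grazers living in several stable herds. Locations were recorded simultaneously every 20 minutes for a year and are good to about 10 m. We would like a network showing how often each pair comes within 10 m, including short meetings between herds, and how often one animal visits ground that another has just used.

Most people would fill in each track and substitute the resulting network for the raw one, assuming that more positions can only reveal more contacts. That does uncover pairs that seldom meet, but it can lower rates between herd-mates. The likely cause is that separately fitted tracks drift a few metres from their fixes, carrying companions across your threshold. The drift persists over successive minutes, so a whole window can lose its contact. Such losses can outweigh everything gained.

1. Calculate each pair's daily contact rate from the raw fixes and keep it.
2. Fit a continuous-time movement model per animal and predict on a common one-minute grid. Measure how far the tracks lie from the fixes. A few metres matters at a 10 m threshold.
3. Weight position pairs by w = f(distance) × g(lag), with f equal to one within 10 m and zero beyond. Direct contact uses zero lag only. For shared ground, use g = exp(−lag/T), where T is the mean persistence of the deposit that interests you, and keep the two directions apart.
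4. Score each 20-minute window once if any minute shows direct contact. Otherwise, having twenty times as many steps will disguise losses.
5. Make the decisive comparison, setting each pair's new daily rate against its raw rate. Count pairs gained, lost, increased and decreased, separately within and between herds. Examine predicted separations whenever raw fixes show contact.
6. Rerun at 5 and 15 m and with alternative fits. Thin fine-scale or simulated tracks, including travelling companions, to count missed and false contacts. Accuracy for cohesive herds is not established.
7. Present the predictions for rare links and their locations, and show raw rates alongside wherever herd-mates lose contacts. Modelling a herd jointly might help, but treat that remedy as untested.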